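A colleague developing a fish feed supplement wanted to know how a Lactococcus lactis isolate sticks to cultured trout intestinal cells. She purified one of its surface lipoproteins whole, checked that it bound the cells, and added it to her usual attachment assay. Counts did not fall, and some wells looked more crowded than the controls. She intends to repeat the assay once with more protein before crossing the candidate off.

Rejection would be premature. The whole protein may also grip the lactococci and fasten them to the trout cells, outweighing any blocking, and a larger dose could worsen this. She should test its binding to intact bacteria by flow cytometry. If it binds, she should trim the N-terminal region and verify that the remainder binds trout cells only. She can then assay both versions beside an irrelevant protein. Fewer bacteria with the trimmed version and more with the whole one would support the candidate she was about to discard.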